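After a night in culture, a piece of mouse intestine lies among its own detached villi, the small projections that lined it. These can hold the whole detectable response to a stimulus. The remaining wall still yields good RNA and normal reference genes, so it looks convincingly unresponsive. A sample can thus pass its quality checks after losing the part that matters.

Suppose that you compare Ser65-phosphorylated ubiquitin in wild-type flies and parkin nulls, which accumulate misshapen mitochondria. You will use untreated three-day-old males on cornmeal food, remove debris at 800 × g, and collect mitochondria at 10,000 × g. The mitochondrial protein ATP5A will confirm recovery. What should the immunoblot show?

Here too, only part of the sample is kept, and the control reports on that part.

| Role | Intestine | Fly |
|---|---|---|
| Carries the signal | Shed villi | Swollen, disrupted mitochondria |
| Gets analysed | Wall | Final pellet |
| Falsely reassures | Reference genes | ATP5A, scarce in damaged organelles |

Expect a misleadingly small difference between genotypes. The marked mitochondria probably fractionate abnormally, but unlike villi, they have no established location from which to retrieve them.

Therefore, measure the basal mark in whole-animal detergent lysate. Put 5–20 flies straight into 180 µL of cold RIPA buffer with protease and phosphatase inhibitors. Bead-beat for three ten-second bursts, chill for ten minutes, and clear twice at 21,000 × g. With 30 µg per lane, normalised to total protein, expect a strong mutant signal beside a nearly blank wild type.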